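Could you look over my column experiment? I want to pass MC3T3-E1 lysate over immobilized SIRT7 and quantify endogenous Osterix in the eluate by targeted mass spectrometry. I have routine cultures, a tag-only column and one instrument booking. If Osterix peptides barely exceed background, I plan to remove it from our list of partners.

Give the living cells nicotinamide before making that lysate. Immobilized SIRT7 captures little endogenous Osterix from untreated MC3T3-E1 cells but captures it after pretreatment, and a spectrometer can only measure what the column retains. Begin with 10 mM for 24 hours, borrowed from primary osteoblasts, and adjust as needed. Run equal amounts of treated and vehicle lysate on both resins, subtract tag-only background, and divide by each lysate's own Osterix input. Put the treated samples in your booking, and keep Osterix on the list until you have read them.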